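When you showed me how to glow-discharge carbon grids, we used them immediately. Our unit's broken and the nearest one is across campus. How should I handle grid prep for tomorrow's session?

Glow-discharge them across campus just before your session and carry them back. Grids generally wet well for 30 to 60 minutes, and often longer, so the walk should be fine.

Set out your stain, tweezers, and filter paper before leaving, with samples ready on ice. Treat the grids carbon side up, starting around 15 mA for 30 seconds in air, or use the owners' usual recipe for continuous carbon, since instruments differ. Check with them if it's a plasma cleaner, which can etch thin carbon quickly. Make several spares and carry them in a clean grid box or covered glass dish, keeping track of the treated side.

Back at the bench, put 3 µL of buffer on a spare. It should spread readily and blot to an even film. If it beads up, the batch needs another discharge. Stain everything in one go, because dried, stained grids keep for weeks or longer. For the same reason, you could make them today if your samples are ready.

If the delay will be much over an hour, take your samples and stain beside the unit, provided that lab allows uranyl work. Should it be unavailable, a UV ozone cleaner can substitute, though you'll need to test exposure times on spares. Book your slot today, and avoid discharging blank grids the night before.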